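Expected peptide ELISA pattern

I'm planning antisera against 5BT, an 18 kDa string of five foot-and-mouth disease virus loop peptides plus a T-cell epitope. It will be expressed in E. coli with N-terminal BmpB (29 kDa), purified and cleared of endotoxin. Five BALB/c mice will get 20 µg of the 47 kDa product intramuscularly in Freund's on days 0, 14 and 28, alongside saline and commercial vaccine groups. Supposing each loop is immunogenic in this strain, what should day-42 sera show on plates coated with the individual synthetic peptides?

Let's draw what the mouse sees: 29 kDa of BmpB followed by 18 kDa of loops and a helper epitope. Each 20 µg dose contains roughly 8 µg of 5BT, which is ample when given three times in Freund's. Day 42 falls two weeks after the second boost, when we expect strong IgG.

Could the larger BmpB hide the loops or divert the response? We'll almost certainly get antibodies to it. To change the pattern, though, it would have to nearly abolish responses to loops that we're taking to be immunogenic. A flexible peptide string attached at one end is unlikely to be buried in its folded partner, and BmpB can supply extra T-cell help, as a carrier protein does. Competition might shift titres, but is unlikely to erase them.

Now we draw the plate. Each well holds one synthetic peptide, so antibodies to BmpB, E. coli contaminants or the junctions between loops have essentially nothing to bind. Short peptides can coat unevenly, which could alter relative signals, but we'd only pursue that if one were unexpectedly blank.

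We should therefore see the fusion sera react with all five peptides, well above the saline group and falling with dilution, though probably with unequal titres. Saline sera should sit at background. Commercial vaccine sera should react according to how closely the vaccine strains match each loop, and may be weaker on linear peptides. This would show that the loops elicit binding antibodies with BmpB attached, while neutralisation would need its own assay.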